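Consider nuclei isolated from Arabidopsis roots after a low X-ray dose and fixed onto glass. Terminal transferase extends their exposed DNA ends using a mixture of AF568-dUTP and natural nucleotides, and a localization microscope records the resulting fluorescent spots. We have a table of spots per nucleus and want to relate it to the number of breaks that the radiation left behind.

Label with 50 µM dye-dUTP against 10 µM total dNTPs for about 12 hours at 37 °C. To see why, suppose each addition independently carries dye with probability p = rD/(rD + N), where D and N are the dye and natural nucleotide concentrations and r is the dye's relative incorporation efficiency. After n additions, a fraction (1 − p)^n of tails remains invisible. Because r appears small, ordinary short, dNTP-rich reactions miss breaks. Excess dye raises p, and time raises n. This mechanism is inferred, so vary dNTPs and duration until background-subtracted counts plateau.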